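## A 5′ morpholino can deplete COX1 mRNA

In cultured human cells, a mitochondria-targeted peptide-morpholino against COX1 nucleotides 1–19 blocks translation and also rapidly and strongly lowers COX1 mRNA. Other mitochondrial transcripts hold steady for about 48 hours and dip slightly by 72, while mitochondrial DNA is unchanged. If you assume stable RNA levels, you could mistake this loss for toxicity or overestimate a defect in ribosome loading.

One proposed explanation is impaired translation, since an internal-site morpholino spares both translation and the mRNA. However, that control also changes the binding position, so 5′ binding may instead disrupt RNA processing or displace a protective protein.

Results with ribosome inhibitors differ between labs for unknown reasons. Thiamphenicol can lower COX1 mRNA, but other inhibitors can raise it or leave it level while the protein falls.

## Measure translation and RNA separately

1. Target within COX1 nucleotides 1–42, because downstream sites do not silence it. This window isn't established for other transcripts.
2. Start with 2 µM conjugate and 2 µM Endo-Porter, and titrate for each cell type.
3. Confirm silencing through protein synthesis. Labeling with [35S]methionine under emetine is workable and shows the COX1 block by three hours.
4. Measure each target's mRNA, judging selectivity within 48 hours.
5. Before relying on thiamphenicol as a control, check its effect in your cells, with and without the blocking conjugate. The drug may not lower the mRNA, and that alone doesn't indicate a morpholino artifact.
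6. If you measure ribosome-bound mRNA, sample early and try dividing its fold change by that of input RNA to account for depletion.

## Where to expect depletion

The loss is known from one human cell line, where COX1 stands out among targets. It isn't established for other cell types.

In that line, expecting unchanged RNA remains right for the internal-site control and for untargeted mitochondrial transcripts early in COX1 silencing. In isolated mitochondria, protein-linked morpholinos appear to leave mRNA levels unchanged, but this isn't established for peptide conjugates.

## Check for selective loss and decide

At 24 hours, compare blocking conjugate, internal-site conjugate (nucleotides 181–199) and peptide alone, with equal Endo-Porter. Label new proteins. Run RT-qPCR on DNase-treated RNA, avoiding the binding sites, against nuclear and untargeted mitochondrial references. This detects selective depletion, but not its cause.

- If target synthesis persists, retitrate or redesign.
- If untargeted RNAs also fall, check toxicity and mitochondrial DNA.
- If only target synthesis falls, silencing worked, so proceed.
- If target synthesis and mRNA both fall selectively, proceed and report the depletion without assigning a cause.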